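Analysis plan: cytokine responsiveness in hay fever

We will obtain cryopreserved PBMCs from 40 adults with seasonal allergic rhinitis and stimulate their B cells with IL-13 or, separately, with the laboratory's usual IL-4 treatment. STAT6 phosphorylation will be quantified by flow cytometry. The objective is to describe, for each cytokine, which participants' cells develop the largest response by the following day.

The conventional analysis would order participants by pSTAT6, which assumes that a large early signal ensures a large later response. With IL-13, an occasional donor's B cells have high pSTAT6 and fail to induce CD23. That rests on thin primary-cell evidence and is not established in allergic donors or for IL-4 in primary B cells. We will therefore test agreement in this cohort, separately for each cytokine, before choosing a score.

**Measurements.** B cells will be negatively selected after thawing and cultured untreated, with 20 ng/mL IL-13, or with IL-4. Aliquots will be assayed for pSTAT6 at 30 minutes. After one day, all cultures will be stained for viability, CD19 and CD23.

**Derived variable.** Induction will equal the percentage of viable B cells expressing CD23 in a treated culture, less the percentage in that participant's concurrent untreated culture. Pre-culture values will not be used, as they vary widely and decline rapidly in the absence of stimulation.

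**Main comparison.** We will plot induction against pSTAT6 for the entire cohort, since a subsample could omit infrequent discordant cases. Participants with discordant values will be assayed again to determine whether the pattern reproduces in viable cells.

**Interpretation.** A naturally occurring truncated IL-13Rα1 isoform lowers CD23 at similar pSTAT6 in engineered B cells, and also dampens later IL-4 responses in a B-cell line. It could contribute to discordance here, but this design cannot establish that or exclude other differences, such as recovery from freezing. We will not present CD23 induction as a lasting characteristic or a predictor of allergy, since neither is established.

**Choice of outcome.** For a cytokine whose readouts agree, pSTAT6 will be accepted as a proxy within this cohort. For one whose readouts reproducibly disagree, participants will be ordered by CD23 induction, with pSTAT6 reported as a measure of early signaling.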